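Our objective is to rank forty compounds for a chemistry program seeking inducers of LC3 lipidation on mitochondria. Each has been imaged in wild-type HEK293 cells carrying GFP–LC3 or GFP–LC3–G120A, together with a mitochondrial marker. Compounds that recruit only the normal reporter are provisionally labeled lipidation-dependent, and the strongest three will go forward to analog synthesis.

Ranking will wait until candidates are retested with each reporter in parental and ATG5-knockout cells, the latter verified as LC3-II-negative after chloroquine. G120A can remain diffuse in ordinary cells yet be recruited in knockouts, possibly because native lipidated LC3 no longer competes. The provisional labels could therefore misdirect synthesis.

We will subtract vehicle counts separately for every line and reporter. Compounds recruiting both reporters in knockouts will lose the label. Those recruiting only normal GFP–LC3 in parental cells will keep it, provided the target membranes persist in knockouts. How many will change is unknown.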